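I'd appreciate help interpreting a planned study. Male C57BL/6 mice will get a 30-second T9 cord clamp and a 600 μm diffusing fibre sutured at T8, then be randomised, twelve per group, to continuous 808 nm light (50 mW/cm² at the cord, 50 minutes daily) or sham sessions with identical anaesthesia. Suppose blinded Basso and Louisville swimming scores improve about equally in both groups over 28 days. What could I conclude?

Mice usually regain some function spontaneously after an incomplete clamp injury, so the evidence for treatment lies in the difference between groups. Randomisation, blinding and matched anaesthesia make that comparison fair, and both groups carry the fibre.

Could the light injure the cord enough to cancel a real benefit? Each session delivers 150 J/cm², but heating depends mainly on the rate of delivery. Tissue absorbs 808 nm weakly, and blood flow and conduction remove heat throughout the 50 minutes. At 50 mW/cm², I would expect warming of roughly a degree or less, well short of thermal injury, and these photons are too low in energy to cause ultraviolet-type damage. Hidden injury is therefore an unlikely explanation for the matching scores.

Report the between-group differences with confidence intervals, since twelve mice per group could miss a modest effect. You could conclude that this regimen produced no detectable improvement in walking or swimming recovery over sham within 28 days in this model.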